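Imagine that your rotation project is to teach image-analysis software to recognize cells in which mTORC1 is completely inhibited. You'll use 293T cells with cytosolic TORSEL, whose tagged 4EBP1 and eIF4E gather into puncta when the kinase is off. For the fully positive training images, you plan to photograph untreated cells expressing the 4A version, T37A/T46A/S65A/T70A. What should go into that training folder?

Four major sites are gone, so the reporter must be stuck on, right? Well, give those cells Torin1 and they make more puncta. You would be teaching your software that a partial signal is the maximum. And if you later rejected drugs for moving 4A, you would reject Torin1.

What you want is 4EBP1 with every single serine and threonine turned into alanine, those four included. That version has puncta all the time, and Torin1 adds nothing.

Now, labs disagree about the 4A response, so look for yourself before you train anything. Take wild type, 4A and the full mutant, and give each one vehicle or 50 nanomolar Torin1 for twelve hours. Pick equally bright cells. Count the puncta in each, and work out what percentage have more than ten. Wild type has to respond, and 4A earns a place only by matching that treated wild type with and without drug.

So build the full mutant, and fill your folder with pictures of that.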